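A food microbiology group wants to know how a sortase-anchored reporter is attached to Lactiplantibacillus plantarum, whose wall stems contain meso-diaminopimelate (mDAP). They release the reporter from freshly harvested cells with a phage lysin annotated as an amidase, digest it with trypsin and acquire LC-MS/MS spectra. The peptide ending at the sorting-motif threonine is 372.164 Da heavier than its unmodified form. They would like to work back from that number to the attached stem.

The cells were intact, so their hydrolases could act alongside a lysin whose specificity is only predicted. In C. difficile, such digestion with CD27L can yield stems lacking L-Ala. Here that possibility needs testing.

A tetrapeptide adds 443.202 Da. Removing either terminal alanine leaves Ala, Glu and mDAP, totaling 372.164 Da, so search for both orders. Fragmentation separates them because terminal residues leave first. An Ala-first stem should lose 71.037 and 200.080 Da. A Glu-first stem loses 129.043 Da while keeping Ala, or 89.048 Da as C-terminal Ala. Require several concordant ions unexplained by the reporter itself.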